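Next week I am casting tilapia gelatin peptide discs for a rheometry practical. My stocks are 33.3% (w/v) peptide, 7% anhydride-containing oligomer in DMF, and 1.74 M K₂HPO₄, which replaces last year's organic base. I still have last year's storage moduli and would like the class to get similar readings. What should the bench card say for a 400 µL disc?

Write this: "Vortex 180 µL of peptide with 20 µL of phosphate for at least 30 s. Continue until completely clear. Only then add 200 µL of oligomer, vortex for 5 s and pour."

The phosphate causes a white precipitate that needs mixing to redissolve. If everything goes in together, cross-linking gets ahead of dissolution and your class will measure soft, inconsistent discs. Putting phosphate in last invites the same trouble. I cannot vouch for tilapia peptides, so check beforehand that one tube clears and sets properly.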